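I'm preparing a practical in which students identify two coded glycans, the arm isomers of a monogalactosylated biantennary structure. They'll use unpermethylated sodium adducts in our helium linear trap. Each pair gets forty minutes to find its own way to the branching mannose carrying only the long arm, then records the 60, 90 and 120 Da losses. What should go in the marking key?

Your students can arrive at nominally the same ion by different roads. Such ions don't always fragment alike, so correct work may yield more than one answer.

With your 6-arm isomer, pairs who remove the core last will see the 60 Da loss on top, while those who remove the 3-arm last will see the 90 Da loss there. Why is still an open question. A single model spectrum would penalize the second group for apparently mixing up their vials.

Require the cleavage order in every report, and list two 1→6 patterns: about 5:3.5:1 for core last, and about 4:6:1 for 3-arm last. Credit a 1→3 assignment only when the 90 Da loss beats both others at least fivefold. Reserve the final marks for checking the assignment from the intact glycan in the opposite order.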